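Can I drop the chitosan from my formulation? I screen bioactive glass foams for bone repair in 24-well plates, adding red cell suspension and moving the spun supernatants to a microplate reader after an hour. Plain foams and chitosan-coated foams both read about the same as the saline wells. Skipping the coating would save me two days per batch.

Run a 24-hour plate before deciding. Bioactive glass keeps dissolving, so foams that look equally harmless early may differ greatly by tomorrow. Load separate, sealed one-hour and 24-hour plates identically and incubate at 37 °C. Give each its own saline, water-lysed and cell-free foam wells, because cells age and foams shed particles. After subtracting blanks, calculate 100 × (sample − saline)/(water − saline) within each plate. Report both percentages, and judge the coating by the later one. Evidence for this delay comes from a different silicate, so your second plate will show whether it applies.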